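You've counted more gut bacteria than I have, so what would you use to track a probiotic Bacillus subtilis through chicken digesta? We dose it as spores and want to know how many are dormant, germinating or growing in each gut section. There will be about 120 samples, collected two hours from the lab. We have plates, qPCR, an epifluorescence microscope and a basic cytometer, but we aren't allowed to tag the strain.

I'd use plate counts with and without heating, adding FISH on a subset to separate germinating from growing cells.

1. Check that you can recognize your strain on agar, using colony appearance confirmed by strain-specific PCR, and include undosed birds for background.

2. At collection, dilute weighed digesta tenfold in ice-cold buffered saline, homogenize and split. Heat one portion at 80 °C for 15 to 20 minutes, ideally on site, since spores can germinate in transit. Fix another in formaldehyde, and transport everything on ice.

3. Plate heated and unheated portions that day. Heated counts give dormant spores, and the difference estimates germinated plus vegetative cells. Use triplicate plates, because small differences disappear in counting noise, and spread collections over several days.

4. Examine 20 to 30 fixed samples with a Bacillus rRNA probe after lysozyme treatment, with phase contrast if available. Dormant spores are phase-bright, germinated spores are phase-dark, and brightly labeled or dividing rods suggest growth. The probe will also detect related Bacillus.

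First spike blank digesta with known spores and vegetative cells and mimic the journey to check recovery. Strain-specific qPCR with bead beating is useful if background overwhelms the plates, but cannot distinguish the states. I'd skip the cytometer, as digesta particles overlap heavily with spores.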